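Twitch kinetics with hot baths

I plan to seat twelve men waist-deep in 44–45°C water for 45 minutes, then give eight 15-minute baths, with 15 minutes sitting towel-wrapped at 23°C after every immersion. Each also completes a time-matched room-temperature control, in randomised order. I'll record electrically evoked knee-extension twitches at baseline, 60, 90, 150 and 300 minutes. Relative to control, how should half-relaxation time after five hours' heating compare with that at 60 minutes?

Half-relaxation time should be shorter than control at both times, and by a similar amount. Five hours of heating should maintain the effect seen at 60 minutes, with perhaps a little further shortening.

Relaxation speeds up in warm muscle because calcium reuptake and cross-bridge detachment both run faster, so it mainly follows the muscle's temperature at the moment of testing. The first 45-minute bath should take the quadriceps from roughly 35–36°C to around 38–39°C. That is most of the available rise, because blood flow carries further heat away and holds the muscle fairly near core temperature.

Could the thigh cool enough during the breaks to lose the effect? It would have to shed most of those few degrees in 15 minutes. Skin cools quickly, but a large muscle under fat and a towel, supplied with warm blood and surrounded by 23°C air, takes more like an hour or longer. Deep muscle should lose roughly a degree at most, which the next bath restores. The timing is also matched: the 60-minute test falls 15 minutes after the first bath, and the 300-minute test falls 15 minutes after the last, so both include the same brief cooling.

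You should therefore see faster relaxation established by 60 minutes and staying near that level at 90, 150 and 300 minutes.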